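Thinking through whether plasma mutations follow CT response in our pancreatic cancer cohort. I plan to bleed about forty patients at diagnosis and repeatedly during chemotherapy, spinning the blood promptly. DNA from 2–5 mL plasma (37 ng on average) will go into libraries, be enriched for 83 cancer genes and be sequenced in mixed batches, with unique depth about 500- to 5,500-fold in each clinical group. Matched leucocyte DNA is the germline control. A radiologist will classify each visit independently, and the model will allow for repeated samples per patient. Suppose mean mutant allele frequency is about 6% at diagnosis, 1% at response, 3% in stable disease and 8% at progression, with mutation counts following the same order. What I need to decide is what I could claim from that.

Let's see whether we could get this pattern without any change in tumour DNA. If response samples sequenced poorly, we'd miss mutations and might mistake that for a fall. But that needs systematically worse data at response, and we have the same depth range in each group, with mixed batches. Even at 500-fold, a 6% variant gives about 30 reads, so we wouldn't lose it or read it as 1%. Lower depth mainly makes the fraction noisier. We may miss some variants near 1% in shallow libraries, but that would follow from a real fall.

Next we look at the denominator, because chemotherapy can release normal DNA and dilute the mutant fraction. To turn 6% into 1%, we'd need about six times as much total DNA, selectively in responders, although patients with stable and progressing disease are being treated too. That is unlikely to explain the ordering, and prompt spinning limits dilution in the tube. Our recorded DNA yields also let us express the results as mutant copies per mL.

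Blood cell clones could contribute mutations during treatment, but matched leucocytes should reveal the substantial ones, and we wouldn't expect them to follow independently read CT categories.

Provided the repeated-measures model supports the differences, we can claim that plasma mutant allele frequency is associated with radiological disease status in this cohort: about 6% at diagnosis, 1% at response, 3% in stable disease and 8% at progression. Mutation counts agree, although they aren't independent confirmation, because more tumour DNA lifts more variants above the calling threshold. This supports circulating tumour DNA as a candidate marker for monitoring treatment. These group means don't yet give us a cutoff for individual patients, or show that plasma anticipates or can replace CT.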